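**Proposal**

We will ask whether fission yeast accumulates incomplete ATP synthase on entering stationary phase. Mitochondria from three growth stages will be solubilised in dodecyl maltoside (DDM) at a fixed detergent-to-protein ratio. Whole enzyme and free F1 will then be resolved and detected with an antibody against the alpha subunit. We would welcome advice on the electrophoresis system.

**Review**

The step left open is one that could manufacture the fragments you intend to count. Reagents added for one purpose often dislodge peripheral components as well. When EDTA is used to uncouple cyanobacterial membranes, for instance, it also takes off their light-harvesting antennae, and the membranes look less capable than they are.

Your peripheral component is F1, and the reagent to question is whichever one gives the proteins their charge. Breakage that varied with growth stage would pass for regulated assembly.

Please specify high-resolution clear-native PAGE as the primary method, because the Coomassie G-250 in blue-native gels can strip F1 from Fo. Start with 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer, and exclude Coomassie from samples too. Susceptibility in this yeast is only a suspicion, so include a pilot with the same extracts on both systems, where F1 confined to the blue gel would suggest an artefact. Trying a second detergent with the dye still present cannot replace that comparison.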